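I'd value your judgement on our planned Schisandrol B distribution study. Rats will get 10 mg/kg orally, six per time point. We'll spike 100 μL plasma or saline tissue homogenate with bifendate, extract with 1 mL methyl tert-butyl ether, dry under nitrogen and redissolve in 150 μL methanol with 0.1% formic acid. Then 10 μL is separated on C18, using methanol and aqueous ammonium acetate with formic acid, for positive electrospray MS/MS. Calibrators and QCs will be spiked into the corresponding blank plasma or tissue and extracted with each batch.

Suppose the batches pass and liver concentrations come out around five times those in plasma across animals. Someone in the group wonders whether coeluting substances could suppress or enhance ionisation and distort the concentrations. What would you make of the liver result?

Liver and plasma extracts contain different material, and methyl tert-butyl ether carries over lipids that can alter electrospray response. Bifendate is not an isotopically labelled analogue and need not coelute with Schisandrol B, so it cannot be assumed to correct this. The protection comes from the calibration: liver samples are read against extracted liver standards, and plasma against extracted plasma standards. If liver extract halved the analyte-to-bifendate response, it would halve the calibration slope too, leaving the calculated concentration unchanged. Differences in extraction recovery cancel in the same way.

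What would not cancel is a difference between the blank matrix and that of the dosed rats, such as individual lipid content. QCs prepared from the same blank pool would not reveal it. To create the whole result, however, the mismatch would have to be about fivefold and consistent across animals. Among comparable rats, after extraction and chromatography, a rough expectation is tens of percent at most, which could shift the ratio without erasing it.

Dosed liver also contains metabolites absent from the calibrators, and a conjugate could fragment in the source to mimic the parent. It would have to enter the ether, coelute on C18 and contribute about four times the parent's signal. Polar conjugates extract poorly and generally elute earlier, while oxidative metabolites generally differ in mass, so this is unlikely.

The liver result should therefore be accepted as showing total Schisandrol B concentrations about five times those in plasma at the sampled times, with the usual correction for homogenate dilution. That is reasonable for a lipophilic compound arriving through the portal vein and binding to tissue, although it does not by itself demonstrate active uptake or a higher unbound concentration. Ionisation effects are adequately handled by the planned calibration, and no redesign is needed.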